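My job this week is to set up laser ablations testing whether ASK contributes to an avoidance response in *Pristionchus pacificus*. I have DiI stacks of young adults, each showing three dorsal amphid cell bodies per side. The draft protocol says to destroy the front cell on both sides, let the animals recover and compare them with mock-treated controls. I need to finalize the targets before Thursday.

Any conclusion about ASK depends on my hitting ASK. The front cell would be correct in *Caenorhabditis elegans*, where the row runs ASK, ADL, ASI. In this species, ASI fails to fill and the putative ADF fills instead, leaving a similar row that probably runs ADF, ASK, ADL. The draft would have me kill ADF and credit any effect to ASK.

I need a landmark that does not depend on staining order. I will find ADL by its axon, which misses the amphid commissure, joins the nerve ring laterally and splits into dorsal and ventral branches. It should be the last cell, making my target the middle one.

Before firing, I will check in siblings that DiO picks out the last cell of the three and *Ppa-odr-3* the middle. The front cell, which I am sparing, should have a bulbous ending with two cilia, whereas my target should have one cilium.

These homologies are provisional, so I will record each target's position alongside its name. Its function is for the assay to test.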